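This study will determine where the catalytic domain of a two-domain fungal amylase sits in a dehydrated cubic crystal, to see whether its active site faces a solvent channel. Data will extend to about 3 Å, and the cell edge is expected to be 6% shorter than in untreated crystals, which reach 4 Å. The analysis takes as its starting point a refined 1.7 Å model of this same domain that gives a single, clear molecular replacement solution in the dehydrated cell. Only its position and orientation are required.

Dehydration removes solvent and lets molecules repack, producing a smaller cell. Such a crystal can be a poor first averaging partner when phases are weak and domains are badly modelled. One would then average with a close-cell crystal and search with the resulting domain densities. Here, refined coordinates already place the only domain of interest confidently, and a density search would just find it again. We will use ordinary coordinate molecular replacement, refine the domain as a rigid body and generate symmetry mates to inspect the channel.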